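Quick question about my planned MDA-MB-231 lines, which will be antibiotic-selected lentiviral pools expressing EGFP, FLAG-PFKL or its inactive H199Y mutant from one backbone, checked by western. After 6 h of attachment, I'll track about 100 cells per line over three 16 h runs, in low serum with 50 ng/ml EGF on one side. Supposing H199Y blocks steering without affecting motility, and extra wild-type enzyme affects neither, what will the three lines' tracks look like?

I'll start with the virus, since transduction and selection could themselves change migration. Each pool contains many integration sites, so individual insertion effects average out, and selection leaves behind untransduced cells in all three lines alike. With one backbone, any lingering effect is shared by the EGFP control. It would have to nearly abolish movement or EGF sensing to hide the pattern, which is unlikely in recovered pools.

Next, the mutant protein joins endogenous PFKL, and a western averages over cells, so a few weak expressers might still steer. That could leave a slight residual bias, but shouldn't erase the block you're supposing. Attachment and tracking then lose some cells, though with equal motility I see no reason for those losses to differ between lines.

Plotted from a common origin, I expect the EGFP and wild-type PFKL tracks to look alike, meandering but drifting towards EGF, with similar positive forward migration indices. The H199Y tracks should have about the same path length and speed but spread in all directions, with their mean endpoint near the origin and a forward migration index near zero.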